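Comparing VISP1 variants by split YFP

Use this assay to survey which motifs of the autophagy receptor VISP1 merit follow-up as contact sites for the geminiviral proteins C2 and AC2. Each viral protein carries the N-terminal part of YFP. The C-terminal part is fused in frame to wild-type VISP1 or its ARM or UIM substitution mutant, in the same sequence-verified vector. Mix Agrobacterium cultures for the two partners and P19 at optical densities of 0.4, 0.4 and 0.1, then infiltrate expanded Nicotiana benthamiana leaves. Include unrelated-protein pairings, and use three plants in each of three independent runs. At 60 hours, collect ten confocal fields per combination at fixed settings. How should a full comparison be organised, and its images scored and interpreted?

Let's follow the signal from DNA to pixel. Both constructs must first enter the same cell, which is routine at these densities, and P19 protects their transcripts. The variants share a vector and reading frame, so we expect similar synthesis.

Next, the protein has to survive. Could a mutant go dark simply because it is degraded? It would need to fall severalfold to erase a clear signal, since we are overexpressing it and reassembled YFP accumulates almost irreversibly. Motif substitutions can do that, but it is not the likeliest outcome, and here it would cost us only a wasted follow-up candidate.

Once the halves join, the complex can stay visible or travel to the vacuole, where acidity and proteases remove the signal. VISP1 is an autophagy receptor, so a variant that engages autophagy poorly could look brighter without binding better. With continuous synthesis at 60 hours, we expect that to change intensity more than presence or absence. Finally, the halves can assemble by chance, and our unrelated-protein pairings measure that background.

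So we can go ahead with all six combinations, placing wild type, both mutants and negative controls in separate patches on the same leaves and rotating positions. We choose fields in bright field, include nuclei, avoid wounds and saturation, and score the fraction of fluorescent cells and background-subtracted intensity, noting localisation separately. We average fields within plants and compare each mutant with its matched wild type across the three runs. If wild type is clearly positive and a mutant repeatedly falls towards background, that motif merits follow-up for that viral protein. Retained signal means the substituted residues are dispensable in this assay. Follow-up by immunoblotting and an independent binding assay can then establish whether a shortlisted motif is a true contact site.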